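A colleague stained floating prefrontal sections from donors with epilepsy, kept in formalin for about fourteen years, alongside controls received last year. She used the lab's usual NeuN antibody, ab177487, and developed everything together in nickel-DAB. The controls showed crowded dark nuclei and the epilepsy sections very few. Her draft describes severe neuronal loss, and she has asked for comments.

Storage could explain this entire difference. Rabbit ab177487 can stain well after one year of fixation and fail from five. Restain with mouse Abcam ab104224 at 1:5,000, which can detect neurons after twenty years. Both are monoclonal, so judge them by their staining of old tissue. Results vary between laboratories, so try them on adjacent sections and confirm neurons with cresyl violet. Then obtain controls fixed equally long. Even with suitable reagents, NeuN, Iba1 and Nissl tend to fade while GFAP can increase, and these groups cannot separate disease from storage.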